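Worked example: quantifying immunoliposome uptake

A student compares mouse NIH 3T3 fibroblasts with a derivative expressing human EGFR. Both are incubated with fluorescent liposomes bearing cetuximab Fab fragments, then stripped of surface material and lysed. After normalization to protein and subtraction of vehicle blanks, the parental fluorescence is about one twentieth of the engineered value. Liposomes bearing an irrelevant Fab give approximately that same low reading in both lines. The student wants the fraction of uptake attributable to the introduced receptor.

A parental line supplies a suitable background when it offers the antibody no target and shares the engineered line's nonspecific uptake. The first condition can fail if the antibody recognizes the host's ortholog. In hamster kidney cells, for example, cetuximab may direct some delivery through endogenous EGFR. Background must then be estimated by adding excess free antibody to each line.

The cells in this example come from a mouse, and cetuximab does not bind mouse EGFR. Any endogenous receptor is therefore unavailable to these liposomes. The irrelevant Fab readings satisfy the second condition, so ordinary subtraction is appropriate.

Let E and P be the normalized, blank-corrected readings of the engineered and parental cells. Receptor-dependent uptake is E − P, and its share of the total is (E − P)/E. With P at one twentieth of E, that share is about 95%. The student should calculate it for each independent experiment and report the mean and spread. A change of antibody or host species would require considering cross-reactivity afresh.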